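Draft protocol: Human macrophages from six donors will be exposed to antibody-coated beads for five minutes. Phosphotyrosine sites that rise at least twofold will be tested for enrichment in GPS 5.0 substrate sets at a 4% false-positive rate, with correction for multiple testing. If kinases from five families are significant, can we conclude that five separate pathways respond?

Comments: That inference treats stringently filtered lists as separate witnesses. If their top entries coincide, however, filtering makes them repeat one another, and a single signal passes several tests.

GPS 5.0 tyrosine kinase sets overlap more at 4% than at 15%, perhaps because thoroughly studied sites score well in many models. Since this affects distant relatives, membership of different families is no assurance of independence, and five pathways could be an overcount. Before interpreting the hits:

1. Generate sets at 15%, 9% and 4%.
2. Link kinases with a Jaccard index (intersection divided by union) of about 0.5 or more, and look for links across families.
3. Check whether kinases per site at 4% increase with database listings, suggesting study bias.
4. Rerun at the least overlapping cutoff with acceptable coverage, starting from 15%, and count each remaining cluster as one finding.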